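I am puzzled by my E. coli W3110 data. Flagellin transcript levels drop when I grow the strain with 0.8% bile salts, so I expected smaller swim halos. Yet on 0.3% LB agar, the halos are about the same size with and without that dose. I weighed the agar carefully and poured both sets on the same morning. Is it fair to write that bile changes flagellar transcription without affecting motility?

That sentence could dismiss a real loss of motility. Bile salts can loosen a 0.3% gel even at 0.1%, so poorer swimmers in weaker agar could produce ordinary halos. Weighing out equal agar does not ensure equal firmness. Support for this effect is qualitative, and it may vary between bile preparations, so set identical small beads on sterile plates at incubation temperature and compare how far they sink.

Your most informative experiment needs no agar. Grow and keep cells in broth with or without bile, film them, and compare the proportion swimming and their speed, calculated as path length over time.

Alongside this, gently wash mid-log cells from both broths, inoculate identical plain plates at once, and measure the young halos. Both groups then face the same gel. Smaller halos after exposure would support a cellular effect, whereas equal halos could mean the cells recovered when bile was withdrawn.

If you want bile in the plates, try 3.0, 3.5, 4.0 and 4.5 g agar per litre and match the control by firmness, never by halo size. Until then, leave the motility question open.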